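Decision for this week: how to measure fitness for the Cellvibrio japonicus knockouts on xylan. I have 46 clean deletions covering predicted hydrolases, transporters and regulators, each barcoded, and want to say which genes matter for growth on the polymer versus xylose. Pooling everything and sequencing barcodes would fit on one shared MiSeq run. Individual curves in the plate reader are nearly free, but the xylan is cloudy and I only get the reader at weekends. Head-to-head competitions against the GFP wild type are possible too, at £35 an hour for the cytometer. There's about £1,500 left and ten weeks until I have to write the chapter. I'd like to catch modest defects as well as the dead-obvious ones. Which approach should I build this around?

Build it around individual growth curves. In a pool, mutants lacking secreted hydrolases can live on sugars released by their neighbours, so some of your most interesting genes could look dispensable. Competition against the GFP wild type has the same blind spot.

- Spend the first weekend on the cloudiness. Try 0.2 to 0.3% beechwood xylan, heated to dissolve and spun clear, and check that wild-type OD tracks plate counts. Make one batch for everything, and report it as the soluble fraction.
- Use the next five weekends for independent replicates. Your 46 mutants, wild type and a blank fill one 96-well plate across xylan and xylose, but I'd borrow a few wells for extra wild types, rotating which mutants sit out. Randomise positions to spread edge effects.
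- Preculture in glucose minimal medium, wash, and start at OD600 0.01 to 0.02 in 150 to 200 µL. Shake at 30°C and read every 15 minutes for 48 to 60 hours, checking evaporation in the pilot.
- Compare growth rate, lag and yield with the wild type on each plate, then test whether each defect is larger on xylan than xylose. Differences of around 10% in rate are a reasonable target, depending on your wild-type scatter.

Use weeks seven and eight to confirm hits in flasks and complement the key ones, starting those constructs as soon as hits appear. Include whole xylan, measuring pellet protein or viable counts, since some enzymes may matter only on insoluble material. That is also your fallback if OD proves unusable.

Spend about £350 on ten cytometer hours for borderline transporter and regulator mutants, where competition is more sensitive, including an unlabelled wild-type control for the cost of GFP. If your MiSeq share is affordable, one pooled experiment is a good extra, because a defect that disappears in the pool suggests rescue by neighbours.

Expect several hydrolase deletions to look normal even alone, as C. japonicus has overlapping enzymes.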